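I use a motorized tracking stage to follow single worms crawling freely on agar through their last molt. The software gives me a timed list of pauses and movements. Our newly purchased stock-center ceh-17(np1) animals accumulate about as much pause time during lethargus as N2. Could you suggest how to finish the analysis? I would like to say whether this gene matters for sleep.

Pause totals reflect a strain's entire genome, whichever instrument collects them. Your stock carries fln-2(ot611), and this or another background variant hides a quiescence deficit. Genotype fln-2 in mutants, controls and mating males, then backcross to verified N2, keeping np1 and losing ot611. Track N2 and both mutant lines under identical conditions. Also regress sleep bout duration on preceding movement duration, testing for different slopes between genotypes while accounting for repeated bouts per worm. The normal lengthening of sleep after activity is impaired in both mutant backgrounds, even where totals look ordinary.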